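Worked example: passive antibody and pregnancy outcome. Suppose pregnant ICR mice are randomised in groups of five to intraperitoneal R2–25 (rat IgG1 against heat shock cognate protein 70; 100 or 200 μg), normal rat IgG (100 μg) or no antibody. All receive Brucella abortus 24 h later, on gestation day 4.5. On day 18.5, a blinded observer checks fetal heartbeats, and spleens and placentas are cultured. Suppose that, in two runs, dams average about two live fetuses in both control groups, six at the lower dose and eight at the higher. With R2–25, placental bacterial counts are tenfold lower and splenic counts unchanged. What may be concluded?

Let's put the timeline on the board. Antibody goes in on day 3.5, just before implantation, infection follows on day 4.5, and we count heartbeats two weeks later. Since Hsc70 is a widespread host protein, we should ask whether the antibody itself disturbs pregnancy. Most Hsc70 is intracellular and out of reach of IgG, but some could be exposed on trophoblast. If binding harmed implantation or embryos, however, we would get fewer live fetuses, especially at the higher dose. We see two, then six, then eight. Toxicity could conceal some benefit, but it cannot readily create this one. To explain the gain independently of infection, the antibody would need to triple or quadruple litter size after ovulation has already fixed the number of embryos. A shift in implantation timing is conceivable, but nothing here points to it.

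Next, could any rat immunoglobulin do this? At 100 μg we have a direct comparison, with six live fetuses for R2–25 against two for normal IgG, which itself matches no treatment. The control isn't isotype matched, and the 200 μg group has no equal-dose partner, but a nonspecific effect would have to be large for R2–25 and absent for pooled IgG. General immune stimulation also fits poorly with unchanged splenic counts alongside a tenfold placental reduction.

We can conclude that R2–25 pretreatment partly protects these mice against Brucella-induced fetal loss and reduces placental colonisation, without detectably reducing splenic infection. The benefit appears to rise with dose, although six versus eight is less secure than the difference from controls. The pattern supports a role for Hsc70 in placental infection, but doesn't prove that the antibody blocks bacterial entry into trophoblast or would work after infection. Uninfected, antibody-treated dams would be needed to claim safety in pregnancy, but the protection finding stands without them.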